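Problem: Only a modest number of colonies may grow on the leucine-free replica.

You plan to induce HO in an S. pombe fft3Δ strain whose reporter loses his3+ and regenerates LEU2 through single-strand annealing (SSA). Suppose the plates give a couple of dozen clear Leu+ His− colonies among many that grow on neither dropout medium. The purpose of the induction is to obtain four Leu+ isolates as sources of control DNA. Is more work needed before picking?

Pick from the clear Leu+ His− colonies and carry on. A couple of dozen candidates is ample when you need four.

The replica does miss SSA clones in this strain, and most or all of the colonies that grow on neither medium will contain the repair product. Anyone measuring SSA frequency, or comparing it with end joining, needs to sequence a sample of those colonies to avoid an undercount. Your purpose involves no frequency, and the clones left behind have no bearing on the usefulness of those you keep.

Choose about six well-isolated positives so that you have spares. Streak each to single colonies on medium lacking leucine, which separates it from any neighbors carried over on the velvet. Patch the purified isolates onto medium lacking histidine to confirm that they are His−. Then grow four of them, freeze stocks and prepare the DNA.

There is no need to repeat the induction or analyze the double negatives. Discard the plates once your stocks are safe.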